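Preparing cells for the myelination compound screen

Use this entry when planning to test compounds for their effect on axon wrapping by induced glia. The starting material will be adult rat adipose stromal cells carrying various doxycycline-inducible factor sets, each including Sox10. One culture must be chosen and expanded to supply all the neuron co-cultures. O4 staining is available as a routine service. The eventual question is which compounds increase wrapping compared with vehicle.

1. Do not choose the culture by growth or O4. Sox10 alone produces both in these cells without full conversion. Choosing such a culture could make useful compounds appear inactive.

2. Plate each candidate beside vector-only and Sox10-only wells. These show the background and the contribution of Sox10 itself.

3. Maintain 1 μg/ml doxycycline throughout, because the phenotype is lost on withdrawal, even with Sox10, Olig2 and Zfp536 together.

4. Wait a minimum of three to four weeks. With those three factors, branched cells are still few at that stage, and colonies stand out by week six.

5. Stain for myelin-associated glycoprotein (MAG), and count small, branched, positive cells in equal areas. The starting cells lack MAG, and Sox10-only cells stay flat and rarely express it. Treat O4 as corroboration.

6. Put candidates that clearly exceed both controls onto neurons, still with doxycycline. The screen depends on ensheathment, which staining cannot establish.

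7. Expand the highest-scoring culture that ensheathes axons, and use it for all compound and vehicle wells.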